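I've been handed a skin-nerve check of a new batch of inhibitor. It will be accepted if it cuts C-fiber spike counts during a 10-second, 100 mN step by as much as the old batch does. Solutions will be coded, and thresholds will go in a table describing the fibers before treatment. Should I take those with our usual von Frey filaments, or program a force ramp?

This puts a coarse measure next to a fine one, which can make an effect look narrower than it is. Filaments round thresholds upward, so a real rise may go unseen while firing visibly drops, inviting a false claim that only gain changed.

That error requires me to infer something from an unchanged threshold, though, and the batch decision uses spike counts alone. The inhibitor may well raise threshold by less than one filament. Any spikes lost that way are still missing from the count at 100 mN, and the verdict is the same whatever removed them.

Filaments will do for describing the sample. I'll take them at baseline as usual, run the steps, and compare the reduction in firing between batches.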